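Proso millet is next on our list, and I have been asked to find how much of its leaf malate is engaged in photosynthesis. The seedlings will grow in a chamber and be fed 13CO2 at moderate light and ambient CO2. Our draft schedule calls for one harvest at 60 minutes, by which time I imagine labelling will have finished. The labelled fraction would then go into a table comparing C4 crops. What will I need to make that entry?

A lone harvest at 60 minutes presumes a plateau, and in several C4 grasses malate hasn't reached one by then. Even in maize, the plateau takes in slow-labelling malate and can exceed the early estimate twofold. I can't simply halve my reading, though. The gap isn't a conversion factor, and active shares in grasses run from roughly a tenth to a half.

The early regression needs no plateau and is usable in young chamber-grown grasses of all three C4 subtypes under my conditions, so I'll use it.

First, I'll rewrite the schedule for replicate leaves at steady photosynthesis: 0, 5, 10 and 20 s, followed by 1, 2, 4, 30, 45 and 60 minutes. Aspartate joins the assay. Its unlabelled fraction (m0) has to show a one-phase fall to under 10–20% in two minutes. My labelling control is that the 0–5 s gains per second in singly labelled (m1) malate and aspartate amounts together match or beat net CO2 fixation.

Then I'll fit y = a + bx through the individual 0–20 s samples, with malate m0 (%) as y and aspartate m0 (%) as x. Assuming active malate labels as rapidly as aspartate, 100 − a percent is active. From total malate T, that makes T × (100 − a)/100.

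The remainder, T × a/100, comes out of the m0 amount before I recalculate percentages, while m1–m4 amounts stay as measured. Corrected m0 ought to approach zero by two minutes, with m1 cresting near 75–90%, although that is partly automatic and can't validate anything.

Since labs get differing results even in maize, I'll compare my estimate with 100 minus plateau m0, with confidence intervals, should millet level off. The table will get millet's own regression value, with a footnote giving the assumption and any higher plateau value as an upper bound.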